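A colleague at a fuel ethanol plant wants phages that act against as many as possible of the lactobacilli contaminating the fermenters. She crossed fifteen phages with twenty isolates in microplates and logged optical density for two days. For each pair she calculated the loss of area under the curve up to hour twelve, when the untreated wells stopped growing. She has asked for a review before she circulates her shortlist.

The shortlist should wait for a rescore. A phage that starts clearing wells after hour twelve earns nothing in this calculation, however many contaminants it kills. She should divide treated area by same-isolate untreated area across 0–24 hours and count ratios under 0.8, checking that untreated replicates never stray so low. The time when the running ratio first passes below 0.8 belongs in its own column as speed. Late lysis is documented for few phages, so she should inspect any changed calls, and try a longer window if wells are still clearing at hour 24.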